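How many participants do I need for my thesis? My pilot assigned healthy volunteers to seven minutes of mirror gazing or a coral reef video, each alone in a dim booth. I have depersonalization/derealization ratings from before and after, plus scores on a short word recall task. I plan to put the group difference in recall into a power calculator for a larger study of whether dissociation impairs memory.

Change the control before calculating. Passively watching nature footage alone in dim light can itself raise depersonalization/derealization in people with average or high trait dissociation. Your pilot probably compared two inductions, so it may understate any memory effect.

Have controls read a neutral factual article in the same booth, with identical lighting and duration. Pilot that version to estimate variability, then power for the smallest recall difference that matters. Reading can still raise absorption, and evidence for it is limited, so check that readers' depersonalization/derealization stays near baseline.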